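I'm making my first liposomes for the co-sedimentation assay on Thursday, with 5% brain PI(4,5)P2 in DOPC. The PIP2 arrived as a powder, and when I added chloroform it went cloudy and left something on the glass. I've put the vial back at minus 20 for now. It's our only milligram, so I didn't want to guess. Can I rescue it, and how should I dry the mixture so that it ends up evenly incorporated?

Yes, it should be fine. Brain PI(4,5)P2 usually comes as an ammonium salt that dissolves poorly in pure chloroform, so the cloudiness and residue are almost certainly your lipid. It needs methanol and a little water.

1. Warm the vial to room temperature before opening, and keep everything in it. Bring the solvent to chloroform, methanol and water at 20:9:1 by volume, which means adding 450 µL methanol and 50 µL water per mL of chloroform.

2. Cap and vortex, rinsing the walls, and bath sonicate briefly if needed. If it stays hazy, add methanol a little at a time until clear. Note the final volume so you know the concentration.

3. Combine it with the DOPC in a glass tube, using a glass syringe. For 5 mol%, you need about 74 µg PIP2 per mg of DOPC. Keep this mixture at roughly 2:1 chloroform to methanol by adding methanol to the DOPC first, or the PIP2 may precipitate again.

4. Dry under gentle nitrogen while rotating the tube in a bath at 35 to 40°C, which helps the lipids deposit together. You want a thin, even film. If you get white specks, redissolve in the 20:9:1 mixture and dry again. Follow with one to two hours under vacuum.

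5. Hydrate at 1 to 2 mg/mL for 30 to 60 minutes at room temperature, vortexing occasionally. A good buffer is 20 mM HEPES, pH 7.4, with 150 mM NaCl. Leave out calcium and magnesium, which cluster PIP2.

6. Freeze and thaw five times. These liposomes should pellet at 100,000 g in 30 minutes, whereas ones extruded to 100 nm generally need sucrose loading.

Store the remaining stock under nitrogen at minus 20 in glass with a PTFE-lined cap. Make the liposomes on Wednesday or Thursday, starting with a DOPC-only batch, which gives you both a practice run and your negative control.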